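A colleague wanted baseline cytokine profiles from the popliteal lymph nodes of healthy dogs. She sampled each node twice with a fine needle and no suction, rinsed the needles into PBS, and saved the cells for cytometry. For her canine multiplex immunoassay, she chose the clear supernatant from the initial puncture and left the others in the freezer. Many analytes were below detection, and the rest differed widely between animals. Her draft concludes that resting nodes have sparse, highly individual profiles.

That conclusion is premature, because uneven recovery could produce both findings. A needle carries just microliters, which rinsing dilutes about a hundredfold, so a poor collection pushes many proteins below detection. The second pass can give a richer, more consistent profile even when it looks bloodier. She should assay the first rinse of that pass before interpreting differences between dogs.

For further animals, I would work as follows.

1. Enter the same node twice without suction, using a new 23G needle each time.
2. Rinse each needle four times with 1 mL of ice-cold PBS, giving every rinse its own tube.
3. Spin at 400 g for five minutes. Combine the cells, but store the supernatants individually at −80°C, since later rinses would dilute the first.
4. Make the second needle's first rinse the default sample. Note any redness without excluding tubes for it.
5. Fill an identical needle with that dog's capillary blood, rinse with 1 mL of PBS, and process it alike. A subset of dogs will do if money is short, and serum at 1:100 adds another reference.
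6. Apply one detection rule and count the proteins present in each aspirate but undetected in its blood control. This tests whether carryover could explain the signal.
7. Where canine reagents allow, check that the cells are poor in monocytes and enriched in follicular helper T cells relative to blood.

The preference for the second pass rests on thin evidence from healthy human neck nodes, so she needs to check it in dogs. She can compare the first rinses of both passes on the count from step 6, overall abundance, and correlation between animals.

Finally, she should describe proteins missing from the blood control as apparently enriched in the aspirate. They need not have been secreted there, since incoming lymph and damaged cells also contribute.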